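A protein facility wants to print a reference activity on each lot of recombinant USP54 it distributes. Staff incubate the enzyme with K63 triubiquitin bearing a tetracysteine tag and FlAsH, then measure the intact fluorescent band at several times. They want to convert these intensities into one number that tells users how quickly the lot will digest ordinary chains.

Well below saturation, the intact fraction follows df/dt = −(kcat/KM)[E]f, giving f = exp(−k_obs·t). FlAsH impairs USP54, however. If a fraction a of the activity survives, then k_obs = a(kcat/KM)[E].

Increasing [E] speeds digestion while k_obs/[E] remains too low. Because a is not established and need not be constant, no correction factor can be assumed.

The substrate must therefore change. Put TAMRA–maleimide on a lone C-terminal cysteine of the proximal ubiquitin. Before optimizing [E], verify on Coomassie gels that k_obs(labeled)/k_obs(unlabeled) is near one under identical conditions. Then report the apparent rate with those conditions.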